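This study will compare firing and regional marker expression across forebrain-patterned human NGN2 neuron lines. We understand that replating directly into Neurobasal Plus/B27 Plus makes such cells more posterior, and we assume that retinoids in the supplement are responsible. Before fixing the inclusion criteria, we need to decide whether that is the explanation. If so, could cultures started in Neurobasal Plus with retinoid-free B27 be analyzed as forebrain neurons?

Immediate exposure to the Plus pair does cause a posterior shift, with much higher HOXA1 and lower TBR1 mRNA in neurons that continue to fire. Retinoids are only a suspected cause, and another ingredient of either the supplement or the base could be responsible. We will therefore attribute the effect to the medium as a whole and postpone both components, which largely prevents it. The forebrain analysis will include only patterned cultures replated in standard Neurobasal with retinoid-free B27 and switched to Plus seven days afterward.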